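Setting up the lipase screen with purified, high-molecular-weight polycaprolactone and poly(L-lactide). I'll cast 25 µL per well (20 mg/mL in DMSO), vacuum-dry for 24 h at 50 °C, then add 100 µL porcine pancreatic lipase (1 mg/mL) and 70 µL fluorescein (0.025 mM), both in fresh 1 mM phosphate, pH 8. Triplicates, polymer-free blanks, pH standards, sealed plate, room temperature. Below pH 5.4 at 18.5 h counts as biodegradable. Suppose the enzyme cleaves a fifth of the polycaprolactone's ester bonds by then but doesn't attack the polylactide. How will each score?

The buffer is only 1 mM, so each 170 µL well holds 0.17 µmol of phosphate, and roughly 0.15–0.2 µmol of acid will take it below pH 5.4. That makes the screen sensitive, and raises the question of whether hydrolysis without enzyme could cross the threshold, which polymer-free blanks would not reveal.

Each film weighs 0.5 mg, corresponding to about 4.4 µmol of ester bonds for polycaprolactone (114 g/mol per unit) or 6.9 µmol for polylactide (72 g/mol). A false positive would require about 2–3% of the polylactide's bonds to break overnight. Purified, high-molecular-weight poly(L-lactide) is glassy at room temperature, has few acidic end groups, and takes months or longer to hydrolyse that far. Polycaprolactone is slower still. Spontaneous hydrolysis is much too slow to affect either score at 18.5 h.

Enzymatic cleavage of a fifth of the polycaprolactone's bonds gives about 0.88 µmol of carboxylic acid, or 5 mM, which is four to five times the amount needed. With a pKa near 4.8, and allowing for some buffering by the enzyme preparation, the pH should fall to roughly 4.1–4.5, strongly dimming the fluorescein.

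The polylactide wells should stay close to the polymer-free blanks, at or somewhat below pH 8, and remain brightly fluorescent. Polycaprolactone will score as biodegradable, and poly(L-lactide) will score as non-biodegradable in this assay.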